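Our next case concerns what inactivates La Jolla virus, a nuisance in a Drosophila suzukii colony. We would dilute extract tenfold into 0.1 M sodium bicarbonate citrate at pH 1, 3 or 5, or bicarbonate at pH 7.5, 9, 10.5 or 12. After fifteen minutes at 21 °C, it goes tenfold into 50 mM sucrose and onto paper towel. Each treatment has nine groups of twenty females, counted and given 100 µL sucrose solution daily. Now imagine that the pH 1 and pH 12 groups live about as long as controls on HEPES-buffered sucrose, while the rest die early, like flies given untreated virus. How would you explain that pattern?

Let's suppose we conclude that the extremes destroy infectivity and turn out to be wrong. Our controls show that untreated virus kills and that buffered sucrose doesn't, but neither tells us what happens on a towel carrying leftover acid or alkali.

Could the flies have survived by refusing to drink? Sucrose doesn't neutralise anything, so we carry over about 10 mM buffer. As rough estimates, pH 1 becomes a little above 2, and pH 12 becomes about 11, falling further as the wet towel absorbs carbon dioxide. That could reduce feeding at first. But to restore control survival, avoidance would have to keep nearly every fly from an infectious dose, although the flies need water and sugar and are confined with the towel. We also have useful neighbours: the pH 3 and pH 10.5 mixtures end up only about a unit or less from those values, with similar buffer, and evidently delivered lethal doses. Partial avoidance would more likely delay deaths than abolish them.

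Could the buffer itself cause the early deaths? Then we would expect the harshest mixtures to kill most, yet those flies do best, and the others match untreated virus.

Finally, dilution doesn't sharply stop the treatment, so some inactivation could continue on the towel. However, the acid or hydroxide concentration drops roughly tenfold, towards conditions the virus tolerates, so most damage probably occurs in the tube. We would neutralise before feeding if we needed to certify an exact contact time.

So we read the pattern as loss of infectivity at pH 1 and pH 12, most likely through capsid damage, with enough virus surviving from pH 3 to 10.5 to kill normally. That broad tolerance suits a non-enveloped virus that infects through the gut. Under these conditions, the limits lie between pH 1 and 3 and between 10.5 and 12, so we shouldn't rely on mild acid or alkali to clean colony equipment.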